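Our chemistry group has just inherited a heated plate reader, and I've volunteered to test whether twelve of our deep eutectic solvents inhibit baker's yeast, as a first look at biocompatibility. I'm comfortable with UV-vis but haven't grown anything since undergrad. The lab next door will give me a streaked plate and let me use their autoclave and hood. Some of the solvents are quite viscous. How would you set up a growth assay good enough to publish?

I'd measure growth across a dilution series in flat-bottom 96-well plates.

1. Grow one colony overnight in YPD medium at 30 °C, shaking. Dilute twentyfold and regrow for four hours.
2. Weigh the viscous solvents, make 200 mg/mL stocks in YPD, check pH and filter-sterilize. Prepare eight twofold dilutions.
3. Gently mix 100 µL with 100 µL of culture at cuvette OD600 0.1, in triplicate. Starts far below a final 0.01 can form separate microcolonies that read erratically. Fill edge wells with water.
4. Include untreated cells, cell-free blanks for each dose and 10% ethanol as an inhibitory control.
5. Read OD600 every 15 minutes for 24 to 48 hours at 30 °C, lidded and unshaken, since simple shaking can clump yeast. Check that growth forms an even lawn.
6. Repeat on three days and report IC50s with confidence intervals, using ODs when untreated cells leave exponential growth.

Also test the individual components, since dilution disrupts the eutectic, plus pH-matched and sorbitol osmotic controls.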